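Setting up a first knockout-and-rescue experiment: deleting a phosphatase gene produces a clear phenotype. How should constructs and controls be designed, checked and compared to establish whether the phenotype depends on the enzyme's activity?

Compare knockout cells carrying wild-type phosphatase, a catalytically inactive version or empty vector, alongside parental cells with empty vector.

- Mutate an established catalytic residue, usually the nucleophilic cysteine or a metal-binding aspartate, or the catalytic arginine in PHP-family enzymes. Include a second mutant, since some trap substrates or misfold.
- Keep the backbone, promoter and tag identical, aiming for endogenous expression. Make constructs guide-resistant if Cas9 persists.
- Sequence the plasmids, check comparable protein levels and localisation, and confirm inactivity by enzyme assay, on the native substrate if known. A PHP metal-site mutant, for example, may look dead on artificial substrates yet still dephosphorylate its protein target.
- Establish wild-type rescue first, then compare everything in three independent experiments, ideally using two knockout clones.

Rescue by wild type alone indicates that activity is required. Equal rescue suggests a noncatalytic role if the native substrate stays phosphorylated, while partial rescue suggests both roles or residual activity. If wild type fails, check the tag, isoform, expression and off-target effects.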